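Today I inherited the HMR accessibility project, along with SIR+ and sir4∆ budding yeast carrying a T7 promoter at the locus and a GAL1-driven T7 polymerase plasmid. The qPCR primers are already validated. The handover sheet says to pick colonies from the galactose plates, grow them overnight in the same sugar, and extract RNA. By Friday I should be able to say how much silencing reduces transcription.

That schedule gives the polymerase days to get in. Silencing holds well initially and then leaks, so a block of a hundredfold or more could look like two- or threefold. I'll restreak from frozen stocks without galactose, grow in 2% raffinose, and add 2% galactose at OD600 0.7. I'll collect cells at 0, 0.5, 1, 2, 4 and 8 hours, then divide normalized sir4∆ reporter RNA by the SIR+ value. Friday's figure will be the two-hour ratio, labeled as such, provided sir4∆ is well induced and SIR+ has barely moved.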